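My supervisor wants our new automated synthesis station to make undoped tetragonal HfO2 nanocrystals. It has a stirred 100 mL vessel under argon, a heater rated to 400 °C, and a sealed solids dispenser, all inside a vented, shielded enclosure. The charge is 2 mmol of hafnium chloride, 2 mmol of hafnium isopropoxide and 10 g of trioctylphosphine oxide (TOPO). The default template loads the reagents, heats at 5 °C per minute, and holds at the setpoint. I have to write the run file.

The order of operations in that template is what I need to change. If the hafnium compounds ride up to 340 °C with the TOPO, I will get monoclinic rods, however precisely the station controls the endpoint. Crystals probably start forming somewhere above 200 °C and grow lengthwise, and automation does nothing to prevent that. Selecting the fastest ramp is tempting, but nobody has established a rate that is sufficient.

My file will heat only the degassed TOPO. I will mix the powders in the glovebox and keep them sealed in the dispenser, away from the heat. Once the probe in the liquid reads a steady 340 °C, the dispenser will release the whole charge with the stirrer at high speed. The vent must stay clear, because flammable, corrosive vapor can come off quickly. I will try a two-hour hold and then cool to about 80 °C for acetone washing. If we want slightly finer dots, I can dose at 390 °C without losing the tetragonal phase.

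Since this hardware is new, I will verify the first batch by diffraction and low-dose TEM.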